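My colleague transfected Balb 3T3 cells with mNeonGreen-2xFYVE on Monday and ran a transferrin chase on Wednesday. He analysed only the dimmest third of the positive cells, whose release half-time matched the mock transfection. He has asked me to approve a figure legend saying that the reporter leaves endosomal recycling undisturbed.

I would not approve it yet. By tying up PI3P, this reporter can behave like a Vps34 inhibitor and abolish the pericentriolar Rab11a compartment without slowing transferrin release. Even his dimmer cells may have lost it.

He should fix cells after a 45-minute transferrin load and take confocal stacks of Rab11a and γ-tubulin staining. Untransfected neighbours, tag-only cells and double C215S controls should show Rab11a and transferrin together beside the centrosome. If his reporter cells instead show scattered Rab11a, with transferrin in swollen reporter-positive endosomes, their recycling system has been reorganised.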